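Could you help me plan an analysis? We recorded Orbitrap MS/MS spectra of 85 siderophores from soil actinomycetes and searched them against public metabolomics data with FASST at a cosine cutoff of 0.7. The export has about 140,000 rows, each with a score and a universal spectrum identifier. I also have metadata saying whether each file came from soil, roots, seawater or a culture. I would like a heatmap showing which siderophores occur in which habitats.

A fast indexed search scores simplified spectra, so peaks that argue against a match may never enter its calculation. Your 140,000 rows are therefore candidates, and a heatmap made directly from them could greatly overstate where these compounds occur. Most of your effort should go into rescoring every row, because viewing a few mirror plots cannot clean a table this large.

Use each identifier to fetch the original spectrum from a resolver, and set aside any you cannot obtain. Take the unfiltered peak lists of query and hit, scale their intensities the same way, and pair peaks one-to-one within 0.02 Da for high-resolution data. Compute cosine = Σ(aᵢbᵢ)/√(Σa² × Σb²), where a and b are the intensities. Only pairs enter the numerator, but every peak enters the denominator.

Retain rows above 0.7 with at least three matched ions, then adjust those cutoffs by viewing borderline mirror plots. Sodium adducts with only two ions need manual review.

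Tabulate survival for each query. Spectra dominated by a few common fragments can lose around nine hits in ten, but I cannot say whether siderophores will. Losses may differ between compounds, so one correction factor will not do.

Next, search your 85 spectra against established libraries at the same thresholds, skipping putative entries. Label matches as the same compound, an equivalent ion, an isomer or a different structure. Report the share of retained hits whose query matches either of the last two. This is a lower bound on ambiguity rather than a false discovery rate, since it covers only known structures.

Now add the habitats and draw the heatmap, stating whether cells count samples or spectra. Compare it with the version before rescoring, and check whether it follows instrument type. Empty cells do not prove absence, since noisy or mixed spectra can fail. Confirm key matches against standards run under identical conditions.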